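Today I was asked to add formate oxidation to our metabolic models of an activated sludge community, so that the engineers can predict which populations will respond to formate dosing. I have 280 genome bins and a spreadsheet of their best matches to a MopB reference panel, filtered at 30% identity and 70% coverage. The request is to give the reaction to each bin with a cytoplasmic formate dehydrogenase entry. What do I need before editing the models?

I should confirm the metal-ligating cysteine or selenocysteine in every entry before adding any reactions. NuoG, also called Nqo3, has the same fold and iron-sulfur domains but belongs to complex I and lacks the cofactor. I see it in the panel, yet that is insufficient protection, because a single residue hardly changes which reference wins. Inspecting only weak matches would leave confident errors untouched. Sludge is full of aerobes, so I could end up predicting many formate consumers from their respiratory machinery alone.

I will recover whole genes from the DNA, keeping selenocysteine codons from being read as stops, and align the translations with characterized members of both families. A solved structure will distinguish the metal ligand from the iron-sulfur cysteines. Clear absences get excluded, and fragments stay unresolved. Then I will compare my calls with a tree and the adjacent genes.

I cannot guess the excluded fraction, so I will record it and run the models with and without unresolved carriers. Even retained reactions remain provisional, since the ligand proves neither substrate nor direction.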